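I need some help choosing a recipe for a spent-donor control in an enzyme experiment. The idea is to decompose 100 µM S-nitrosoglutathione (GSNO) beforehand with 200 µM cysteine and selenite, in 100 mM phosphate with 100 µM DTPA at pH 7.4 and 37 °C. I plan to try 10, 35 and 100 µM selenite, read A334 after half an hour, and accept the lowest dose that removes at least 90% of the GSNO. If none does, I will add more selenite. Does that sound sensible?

Choose the recipe from time courses, and add candidates at 0.5–3 µM selenite. At all three doses you propose, absorbance falls as GSNO decomposes and then rises as secondary products appear. Your half-hour reading could reject a fully spent preparation and send you toward more selenite for no reason. Subtracting A500 leaves that problem in place.

Start each run by scanning GSNO alone in a 1 cm cuvette. Add the selenite, then the cysteine, and record a full spectrum every 30 seconds for 30 minutes. Begin promptly, since at 10 µM the signal bottoms out at around five minutes and reaches its later plateau by about fifteen. I would try 1 and 3 µM alongside 10 µM. Don't assume that doses between 3 and 10 µM escape the rebound.

Include a mixture with no selenite and blanks with no GSNO. The blanks reveal product absorbance, but you cannot count on subtracting them, because GSNO may influence what forms.

Next, plot A = A334 − A500, work out (A_start − A_min)/A_start, and check that the 334 nm band disappears from the spectra. At low selenite, the reaction is slower, and this fraction estimates the extent for that dose alone. For a rebounding trace, record it as a lower bound together with its time, as products may already contribute at the minimum. A bound of 90% or more meets your criterion, whereas a smaller one leaves the question open.

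To compare how quickly the candidates work, fit just the decline to A(t) = c + a·exp(−bt) and compare b, remembering that overlapping product absorbance may bias it.

Finally, use the Griess assay to confirm nitric oxide release as extra nitrite over the controls. Recovery may be only about 70%, so do not reject a preparation on that shortfall alone.

Adopt the lowest dose whose time course demonstrates at least 90% decomposition, and incubate for at least as long as it takes to get there.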